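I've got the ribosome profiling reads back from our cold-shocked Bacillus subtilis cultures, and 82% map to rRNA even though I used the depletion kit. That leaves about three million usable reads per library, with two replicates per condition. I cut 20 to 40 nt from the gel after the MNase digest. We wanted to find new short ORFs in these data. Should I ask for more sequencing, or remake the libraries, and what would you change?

I'd remake them for ORF discovery. Your 82% rRNA is ordinary for bacterial profiling, but MNase gives poor reading-frame information, so more depth alone will leave many starts ambiguous.

First, check duplication and coverage of known short ORFs. If the libraries are still complex, sequencing to roughly 15 million usable reads each (about 85 million total) is worthwhile for measuring expression, and is your best fallback if new cultures aren't practical.

For the remake:

- Add a retapamulin sample to trap ribosomes at start codons. Pilot the dose and timing in the cold, and consider a vmlR deletion, since VmlR protects against pleuromutilins.
- Design biotinylated antisense oligos against the 10 to 20 commonest rRNA fragments in your reads, which general kits often miss.
- Keep the 20 to 40 nt cut, or extend it down to 15, since narrowing it loses real footprints.
- Filter rapidly at culture temperature and flash freeze, avoiding chloramphenicol pretreatment, which distorts occupancy.
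- Use UMIs, three replicates and matched RNA-seq.

Check depletion with a shallow run before buying depth. Then prioritize candidates with a start peak, a plausible ribosome binding site and reproducible coverage in untreated cells, and confirm the best by chromosomal tagging.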